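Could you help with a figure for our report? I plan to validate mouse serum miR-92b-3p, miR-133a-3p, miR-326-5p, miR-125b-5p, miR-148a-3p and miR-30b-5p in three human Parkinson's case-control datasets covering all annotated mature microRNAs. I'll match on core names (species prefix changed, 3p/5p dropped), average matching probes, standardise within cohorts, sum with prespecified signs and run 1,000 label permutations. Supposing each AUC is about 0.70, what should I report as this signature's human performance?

Dropping 3p/5p merges distinct microRNAs, because opposite arms have different sequences, targets and abundances. Your datasets cover both arms wherever annotated, so averaging will mix, for example, miR-30b-5p with miR-30b-3p. Also, human miR-326 corresponds to mouse miR-326-3p, so your 5p marker would be replaced by the opposite strand.

The 0.70 therefore describes a different score, and you cannot yet report this signature's human performance. The true AUC could be higher or lower, and permutations cannot detect the mismatch. Rematch by mature sequence and arm, omit any marker without a measured counterpart, and rerun with your prespecified signs. Plot each cohort's AUC and confidence interval, labelled as a five-marker version if miR-326-5p drops out.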